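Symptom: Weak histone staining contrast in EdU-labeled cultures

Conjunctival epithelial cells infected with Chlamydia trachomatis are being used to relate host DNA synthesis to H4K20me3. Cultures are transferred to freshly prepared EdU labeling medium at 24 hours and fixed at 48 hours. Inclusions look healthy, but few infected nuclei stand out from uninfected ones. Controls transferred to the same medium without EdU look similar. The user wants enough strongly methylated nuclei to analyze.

Possible cause: Supplying the label also refeeds the culture. Replenishment midway through infection lessens late hypermethylation in HeLa cells, although this is unconfirmed for conjunctival cells. The EdU-free control cannot expose the loss, because it was replenished too.

Diagnosis: Grow infected and uninfected cultures under four regimens: left alone, replenished without label, spiked with solvent, and spiked with EdU. After excluding inclusions, measure nuclear brightness and count nuclei above twice the uninfected mean for that regimen. A stronger response in cultures left alone than in replenished ones implicates feeding. If both are weak, examine bacterial load and staining.

Remedy: Spike the label into the conditioned medium, using added volume = medium volume × working concentration / (stock concentration − working concentration). A 1 mL culture needs 1 µL of 1 mM stock to reach 1 µM. Disperse it in about 100 µL taken from that culture, add it back, and swirl. Confirm that the spiked cultures retain the contrast of those left alone.

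If an exchange is unavoidable, standardize its timing and volume, and keep an unfed reference in every run.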